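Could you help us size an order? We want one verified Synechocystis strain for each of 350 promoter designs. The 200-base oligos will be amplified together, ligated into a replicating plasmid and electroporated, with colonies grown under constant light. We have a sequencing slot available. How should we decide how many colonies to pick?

Your designs travel together through steps that may pass some sequences more readily than others, and sampling harder cannot replace what drops out. Short-read genome assemblies, for instance, lose transfer RNA genes in long repeats however deeply you sequence. Here the loss would come during cloning, leaving you with duplicates and gaps where you expected a full set.

Cloning can badly skew balanced, equal-length pools, for reasons still unknown, so amplicon counts give only a best case. I would suspect this in Synechocystis and use your slot to check. Scrape many more transformants than you could pick, keep sister plates, and sequence the inserts with minimal amplification. Simulate picking from those frequencies, allowing for faulty clones and scoring unseen designs as zero. Stop where the curve flattens, and resynthesize the remainder as a smaller pool.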